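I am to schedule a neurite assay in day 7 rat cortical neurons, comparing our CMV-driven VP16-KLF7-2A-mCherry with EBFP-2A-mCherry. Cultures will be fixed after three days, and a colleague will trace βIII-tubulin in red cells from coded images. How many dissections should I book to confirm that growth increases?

Biased tracing is the obvious worry, but the coding takes care of that.

My reporter shares a reading frame with the protein under test. Such a link can cost activity, and replicates planned around a full effect would then be too few. KLF6 can lose most of its effect on neurites upstream of 2A-mCherry, for unknown reasons, which is why it goes in untagged, four parts to one of a separate reporter plasmid.

That trouble requires a protein that tolerates the arrangement badly, though. Mine is VP16-KLF7, which is known to work in exactly this design, so I am borrowing no assurance from a relative.

I'll keep the construct and book three dissections from separate litters, have at least 200 red neurons traced per condition, and compare culture means.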